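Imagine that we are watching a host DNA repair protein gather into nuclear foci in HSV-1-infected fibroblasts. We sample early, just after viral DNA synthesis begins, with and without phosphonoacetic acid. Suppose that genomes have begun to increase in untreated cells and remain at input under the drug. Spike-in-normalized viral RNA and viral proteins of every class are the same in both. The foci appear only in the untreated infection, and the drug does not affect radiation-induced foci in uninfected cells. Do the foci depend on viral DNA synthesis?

Ask yourselves when a polymerase inhibitor gives a misleading answer. The danger comes when it changes two things together. Well into an infection, a blocked virus has fewer templates and silent late promoters, so the cell sees much less viral RNA as well as no new viral DNA. Host tRNA induction is the warning here. At 12 hours in fibroblasts it disappears under polymerase inhibitors, although a nonreplicating ICP4 mutant triggers it perfectly well. With data like those, you would want that second kind of block before saying anything about replication.

Now look at what we supposed. At our early time point, viral transcripts and proteins are equal with and without the drug. There is no drop in expression that could account for the missing foci. The genome counts tell us that the inhibitor worked, and the irradiated cells tell us that it leaves the host able to form foci. An extra mutant would be controlling for a difference that these samples don't have.

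So read the experiment in the ordinary way, and conclude that these early foci depend on viral DNA synthesis.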